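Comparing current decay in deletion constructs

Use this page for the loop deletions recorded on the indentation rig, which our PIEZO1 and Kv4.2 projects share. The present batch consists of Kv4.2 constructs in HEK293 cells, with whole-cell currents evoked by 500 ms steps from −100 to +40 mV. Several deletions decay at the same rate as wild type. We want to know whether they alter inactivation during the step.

1. Identify the stimulus. Poked PIEZO1 currents can hide inactivation defects, probably because force fades as the cell relaxes. Evidence on that is mixed, so check such recordings by pressure clamp. Here the amplifier maintains the activating voltage throughout, and that problem does not arise.
2. Fit the decays as usual, with normal leak subtraction and series-resistance compensation, because decay under this steady stimulus reflects inactivation.
3. Compare with matched wild type and report confidence intervals. Matching kinetics support no detectable change in inactivation at +40 mV, so no further assay is needed.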